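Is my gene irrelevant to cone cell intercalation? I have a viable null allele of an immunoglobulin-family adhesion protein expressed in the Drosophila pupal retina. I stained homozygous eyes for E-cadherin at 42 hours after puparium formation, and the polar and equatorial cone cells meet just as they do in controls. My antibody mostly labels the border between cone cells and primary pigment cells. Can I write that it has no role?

Make small, marked FLP/FRT clones of that allele and score ommatidia separately according to which cone and primary pigment cells are mutant. Homozygotes can look normal because loss everywhere may preserve relative adhesion, whereas loss from selected cells upsets it.

Genotype three pairs in each ommatidium: the anterior and posterior cones, which lose contact; the polar and equatorial cones, which gain it; and the two primaries. Record zero, one, or two mutant cells per pair. Your staining makes the primaries especially interesting, so never count four wild-type cones inside mutant primaries as a control.

At your current time point, score each as old junction retained, four-way vertex, completed, or missorted. Report defective over total for every configuration, alongside fully wild-type ommatidia from those eyes and your homozygotes. Some configurations may barely respond while others fail often, so avoid pooling. Check sensitive positions against your staining and against mosaics of any binding partner.

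For now, write: "Intercalation finished normally in homozygotes; we have not tested whether it is sensitive to differences in this protein between neighboring cells."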